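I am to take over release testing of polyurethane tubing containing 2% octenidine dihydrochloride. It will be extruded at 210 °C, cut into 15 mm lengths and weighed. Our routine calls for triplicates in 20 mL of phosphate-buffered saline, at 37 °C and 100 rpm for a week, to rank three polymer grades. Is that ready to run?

The routine assumes that an ingredient leaves manufacture with the properties it had going in. Heat can undo that, and if solubility falls far enough, a release curve levels off wherever the liquid saturates. With the extruder ahead of my buffer, all three grades could read low and alike, and I might discard the best.

In PLA-based prints made at about 220 °C, octenidine can end up active but poorly water-soluble, possibly by losing HCl. My polymer, temperature and buffer differ, so this is only a suspicion.

To settle it, I'll give some drug the extruder's temperature and residence time, then compare its solubility with the unheated salt's at 37 °C, in buffer and in 2 wt% Tween 20. The buffer stays if 20 mL can dissolve three times a specimen's load of heated drug. Otherwise I'll rank the grades in Tween, at a volume meeting that rule, with buffer alongside.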